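A protein chemist would naturally assume that ubiquitin, a tag sometimes joined to proteins by a fragile thioester bond, must fall off during boiling and digestion. Yet with plenty of material and no reducing agent, enough of its remnant can stay attached for mass spectrometry to locate the site.

A sequencing specialist might likewise reject alkaline extraction, since alkali separates DNA strands and transposase-based library preparation needs them paired. Once purified, however, some alkaline extracts sequence about as well as conventional ones, for unknown reasons. Both experts reason from real damage to a failed measurement, without asking how much the detector needs.

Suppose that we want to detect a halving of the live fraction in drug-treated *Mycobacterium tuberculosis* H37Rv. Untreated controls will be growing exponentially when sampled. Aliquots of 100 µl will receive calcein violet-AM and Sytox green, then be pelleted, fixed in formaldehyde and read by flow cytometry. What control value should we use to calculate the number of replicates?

Here too, a harsh step precedes detection, inviting an allowance for loss although the detected feature may outlast the specimen. Formaldehyde corresponds to the boiling or alkali, and the dye pattern to the remnant or usable DNA. A planner who expects calcein to leak out and Sytox to leak in might budget for 65% live cells. Halving that gives a drop of about 32 points, against 46 from a baseline of 92%. At equal scatter, the pessimist calculates roughly twice as many replicates.

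The analogy cannot supply the baseline, which is a particular fact resting on one laboratory's experience. Calcein loads well and both stains withstand fixation, for reasons not established. Exponential H37Rv reads about 90–95% calcein-only and 0–5% Sytox-only. Values of 60–70% fit ageing cultures, whose cells become double-positive.

Plan on 90–95%, and estimate the scatter in a pilot. Stain for an hour at 37°C in darkness, pellet, and fix in buffered 4% formaldehyde for 30 minutes, validating inactivation locally. Draw the live gate's Sytox boundary around the whole live cluster in a dual-stained, untreated sample.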